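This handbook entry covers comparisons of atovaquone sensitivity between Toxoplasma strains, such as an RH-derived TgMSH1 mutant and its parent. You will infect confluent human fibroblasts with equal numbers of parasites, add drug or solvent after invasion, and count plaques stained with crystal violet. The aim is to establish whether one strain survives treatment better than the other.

1. Leave the drug on if wells are empty at days 5–7, because both strains look dead then despite severalfold different survival.
2. Check spare wells at high magnification, since healthy-looking vacuoles can persist without plaques.
3. Fix separate solvent plates while countable, as a safeguard against merging.
4. Fix all treated wells together at about day 12, when the difference shows.
5. Calculate survival as 100 × drug plaques / solvent plaques.
6. Call a strain tolerant only if it exceeds the parent, which also forms some late plaques.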